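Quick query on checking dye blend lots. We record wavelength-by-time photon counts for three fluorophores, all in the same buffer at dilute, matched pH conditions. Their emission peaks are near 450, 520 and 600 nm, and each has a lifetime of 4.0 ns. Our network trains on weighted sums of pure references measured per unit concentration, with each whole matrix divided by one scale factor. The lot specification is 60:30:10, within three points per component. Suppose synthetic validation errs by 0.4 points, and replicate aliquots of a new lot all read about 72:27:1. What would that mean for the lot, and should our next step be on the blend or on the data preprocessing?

Start with what lets the network tell the dyes apart. Their lifetimes are identical, so the time axis offers essentially no help, but peaks at 450, 520 and 600 nm are well separated. The spectra alone should be enough to determine three contributions.

Next, consider whether scaling changes the proportions. If each pure reference were normalized separately before mixing, brightness differences would be erased and the network could report shares of light as shares of concentration. Your references are measured per unit concentration, however, and dividing a whole mixture matrix by one number preserves the relative contributions. Only the overall intensity is lost, and a ratio specification does not need it.

The dyes can also act on one another by absorbing emitted light or transferring energy. Dilution makes both effects small, and they would generally weaken the blue emission in favor of the red, whereas your result goes the other way. The shared buffer and matched pH also make an environmental change in brightness unlikely.

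The validation error of 0.4 points shows that the network handles synthetic mixtures, and agreeing aliquots show repeatability. Neither proves accuracy on real samples, so the size of the discrepancy matters. Relative to blue, the red signal is about twelve times lower than expected, far beyond ordinary detector drift. Losing red alone would give roughly 66:33:1, so the blue to green ratio also appears high. Fluorescence cannot say whether dye was omitted, degraded or lost during handling, but each of those concerns the material.

The lot is very likely out of specification, with the 450 nm dye about twelve points high and the 600 nm dye about nine points low. Hold it and investigate the blend, beginning with an absorbance measurement of its composition against the pure dyes. Leave the preprocessing unchanged.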